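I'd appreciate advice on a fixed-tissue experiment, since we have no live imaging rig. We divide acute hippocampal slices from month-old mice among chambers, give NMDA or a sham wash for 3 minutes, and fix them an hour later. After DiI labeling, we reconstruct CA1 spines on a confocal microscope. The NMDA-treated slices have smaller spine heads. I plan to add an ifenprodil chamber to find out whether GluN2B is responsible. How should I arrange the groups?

Smaller heads in such slices arise when agonist binds GluN2B and the receptor signals through its cytoplasmic tail, even without passing ions. Ro 25-6981 therefore spares shrinkage despite cutting the current by about half. Ifenprodil occupies the same allosteric site and risks the same false negative, however you image the spines.

Replace it with conantokin-G, a competitive antagonist at the GluN2B glutamate site. Split each mouse's slices four ways, crossing vehicle or 2 µM peptide with sham or NMDA. Preincubate for at least 40 minutes and maintain treatment until fixation.

Measure head volumes blind. For each mouse and pretreatment, calculate fractional loss as 1 − (mean NMDA volume / mean sham volume), then compare losses with mice as replicates. A much smaller loss in peptide supports a GluN2B requirement, although it cannot distinguish pure GluN2B receptors from those also containing GluN2A.

The effect is modest and you lack individual spine baselines, so set your sample size from pilot variance. Include D-APV in that pilot to confirm that your measurement can detect protection.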